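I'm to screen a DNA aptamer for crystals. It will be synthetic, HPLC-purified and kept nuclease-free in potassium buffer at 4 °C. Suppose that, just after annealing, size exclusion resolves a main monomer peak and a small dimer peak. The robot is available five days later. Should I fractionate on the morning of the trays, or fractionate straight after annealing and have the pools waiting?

Degradation is the obvious fear, but clean, nuclease-free DNA easily lasts five days. What bothers me is leaving molecules together that can still change partners, since their starting state gives way to others with time. SpyCatcher and SpyTag, proteins that bond permanently, can apparently keep joining even in boiled, stored samples, possibly through refolding.

My waiting pools might likewise become mixtures, and I could miss a crystallizable form. For this DNA that's only a suspicion, so I'll rerun small trial pools after one and three days and look for the other peak.

I'll fractionate the bulk on tray morning. With slowly exchanging proteins, a few refrigerated days can make a minor dimer the major species, so waiting before the column might also give me enough for full screens. I'll keep the stock concentrated and measure its dimer fraction daily. Then I'll collect both peaks without the valley and screen them separately, straight away, at equal concentration, since possibly only one will crystallize, and only fresh.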